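On a quick look, I'd have read a faint band from mutant worms as less protein. But if the worms are ground without detergent, the preliminary spin removes membranes, and a protein can be more heavily pelleted in the mutant while its total is undiminished. The loading control doesn't help. My note from this reading is that a change in partitioning can pass for a change in amount, or cancel one.

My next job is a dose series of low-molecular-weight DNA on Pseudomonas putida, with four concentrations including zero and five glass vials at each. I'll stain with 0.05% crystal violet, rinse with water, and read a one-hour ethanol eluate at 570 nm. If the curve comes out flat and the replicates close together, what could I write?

I too would be sampling one side of a partition while changing something that might shift it. If extra target accumulates on the unmeasured side, the measured side needn't move. Ethanol is my supernatant, and the ring on the glass is my pellet. Short DNA can increase the dye that stays there, so a rising response could look flat, and I'd wrongly drop the project.

I could write only that I detected no change in ethanol-extractable dye. To say more, I need the stain that ethanol leaves, since its amount can depend on treatment. I'll drain all twenty vials, add the same volume of 10% acetic acid, elute for an hour and read again against acid. If color persists, every vial gets another round. With standards in both solvents, I can then plot total dye mass against dose.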